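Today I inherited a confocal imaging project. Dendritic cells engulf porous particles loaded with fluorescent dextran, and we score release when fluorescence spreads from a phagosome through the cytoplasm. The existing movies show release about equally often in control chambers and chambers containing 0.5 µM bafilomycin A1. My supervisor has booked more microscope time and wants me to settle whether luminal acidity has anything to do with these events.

The usual move would be to count events, find no drug effect and call release pH independent. That treats adding the inhibitor as proof of neutralisation. Even this dose can leave a shallow pH drop that permits escape, whichever instrument records it. Support for this concern is narrow and other labs' findings are mixed, so I will find out whether it applies here.

First, and most importantly, I need to watch acidification. I will image matching particles bearing pHrodo and ovalbumin in untreated, vehicle and drug chambers for the entire recording period. Untreated cells matter because some dendritic cells naturally keep phagosomes near neutral. Antibody staining on ice at the end, followed by immediate live imaging, will identify external particles for exclusion.

Second, I will calculate (drug signal − initial signal)/(vehicle signal − initial signal) at each time. Anything reliably above zero indicates remaining acidification. To assign a pH, I must calibrate with ionophores in known buffers.

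Third, I need another way to neutralise the lumen. I will find the lowest ammonium chloride concentration that levels the trace, leave it in throughout, and film release beside vehicle and bafilomycin chambers. I must confirm that cytosolic dextran remains just as detectable.

Fourth, I will dilute the labelled cargo, holding total loading and protein coat constant, and score cells with one particle. A yes-or-no score could conceal a large fall in the amount released.

Finally, I will let the pattern set my wording. Release under both treatments, with neutrality confirmed, means acidification is dispensable as far as I can detect. Release under partial neutralisation by bafilomycin, but none under the base, means strong acidity is unnecessary while mild acidity may matter. That would give me neither proof nor a threshold, since ammonium chloride also causes swelling and changes trafficking. If both inhibit on repetition, a requirement gains support. If calibration shows that bafilomycin alone maintains neutrality throughout, I can drop this worry.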